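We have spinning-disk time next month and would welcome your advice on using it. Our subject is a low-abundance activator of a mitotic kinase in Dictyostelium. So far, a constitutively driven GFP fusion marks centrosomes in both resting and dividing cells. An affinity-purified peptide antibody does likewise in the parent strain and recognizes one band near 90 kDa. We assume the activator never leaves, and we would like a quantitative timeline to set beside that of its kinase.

Spend the preparation time making a knock-in, because your results could agree and both mislead. An overproduced activator can occupy centrosomes outside its normal window, and your band could conceal a permanent coiled-coil protein also near 90 kDa.

Build the construct with codon-optimized mNeonGreen and a resistance cassette between two arms. One arm is the final 500–700 coding base pairs without the stop codon, and the other is 500–700 base pairs downstream. The fusion must rely on the native promoter. Transform linearized DNA and verify replacement by genomic PCR. Should brightness be inadequate, join two differently encoded mNeonGreen copies with a flexible linker. Do not boost expression.

Next, introduce red tubulin and compare growth, development and mitotic duration with the parent. Normal growth alone can conceal a slow early mitosis.

The evening before imaging, move log-phase cells into low-fluorescence medium. Refresh it the next day with 2 mg/mL ascorbic acid. Film random fields every 15 seconds, using about ten planes spaced 0.3 µm apart, and allow a couple of hours to catch a division.

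For each cell, set zero at interphase microtubule breakdown. Record anaphase onset (A) from spindle elongation, cytokinesis (C), and each time (t) that signal appears or vanishes. Mitosis takes roughly 8 to 14 minutes, so convert early events to t/A and late ones to (t−A)/(C−A). Arrival before mitosis will be negative. Give means, standard deviations and cell counts, and confirm that the share of positive cells in an unsynchronized culture approximates the share of the cycle occupied.

Prefer a healthy knock-in if results conflict, but say "not detectable," as tags can affect targeting and weak pools go unseen. Cross-reaction has little direct support as an explanation, so test it on null or depleted cells where possible. Finally, the two timelines will show arrival order, which does not establish activation order.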